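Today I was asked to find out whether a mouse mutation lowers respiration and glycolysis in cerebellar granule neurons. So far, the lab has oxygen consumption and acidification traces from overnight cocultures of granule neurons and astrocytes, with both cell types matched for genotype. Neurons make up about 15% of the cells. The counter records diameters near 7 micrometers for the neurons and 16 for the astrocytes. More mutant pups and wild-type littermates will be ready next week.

My instinct is to enrich the neurons, but I should consider whether that is needed. In overnight adult rat dorsal root ganglion cultures, a neuronal minority can supply most of both signals, probably because those neurons dwarf their neighbors. There, I would wash the weakly attached neurons from sister wells soon after plating and measure the remainder, which could spare me a purification.

The diameters rule out that argument here. My neurons are the smaller cells, with roughly a twelfth of an astrocyte's volume, and they are also outnumbered. I have no reason to treat the astrocytes as negligible. The existing traces describe the coculture, and a neuronal claim needs the ordinary enriched preparation.

1. I will dissociate cerebella from a mutant pup and a wild-type littermate in the same session, so that handling affects both alike.

2. I will enrich granule cells with a standard Percoll gradient and preplating, then check viability and recovery for each genotype.

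3. I will seed equal numbers on one poly-D-lysine-coated assay plate, leaving cell-free background wells. A density pilot will tell me how many of these small cells give a reliable signal.

4. After the same time in culture, both genotypes will receive identical assay medium and injections. I will record both rates at baseline and under stimulation.

5. I will fix the wells, count nuclei in the measured area, and stain for neuronal and astrocyte markers to confirm high and similar purity.

6. I will normalize background-corrected rates to cell number, average the wells for each animal, and repeat with independent littermate pairs for a paired analysis.

The report will describe these as enriched granule cultures, since neurons may behave differently without astrocytes. The older traces will keep their coculture label.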